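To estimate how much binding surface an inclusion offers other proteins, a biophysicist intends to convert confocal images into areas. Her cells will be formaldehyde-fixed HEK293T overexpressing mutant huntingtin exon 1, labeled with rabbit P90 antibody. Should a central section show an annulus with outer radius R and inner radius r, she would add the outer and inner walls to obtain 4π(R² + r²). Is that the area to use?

The term 4πr² requires a cavity. Fluorescence, however, records bound antibody, so roughly

signal = huntingtin present × fraction labeled.

Darkness can come from either factor. In these fixed cells, mouse PHP9 fills inclusions that P90 only rings, which shows that the second factor can be responsible.

She should therefore stain with PHP9 and P90 together and image both through inclusion centers. Two rings, or faint PHP9, leave the core undetermined, so she should withhold the inner term and try another clone. Wherever PHP9 fills the annulus, she should drop that term and report 4πR² as the outer envelope's area.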